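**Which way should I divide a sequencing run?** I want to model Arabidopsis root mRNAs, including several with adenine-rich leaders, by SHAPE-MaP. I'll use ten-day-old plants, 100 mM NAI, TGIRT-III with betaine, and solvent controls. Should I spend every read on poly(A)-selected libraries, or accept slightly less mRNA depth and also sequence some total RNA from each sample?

**Best answer:** Your models will treat signals from four kinds of reporter as interchangeable. Whenever reporters differ in sensitivity, a faint one resembles a real absence, and you need something of known state to tell which you have. Here, an under-reporting base would be folded into stems that don't exist. Total RNA supplies the known object, ribosomal RNA.

Take the second option. Despite its strength in other SHAPE protocols, provisionally expect adenine to gain the fewest mutations with NAI and TGIRT-III, so quiet leaders needn't be paired.

At accessible, unpaired ribosomal positions with at least 1,000 reads in both libraries, compare treated-minus-control rates by base. If adenine is weak there but still separates paired from unpaired sites, try normalizing each base separately. If it can't separate them, omit its constraints. Both fixes are untested, so keep one only if it improves agreement with the known ribosomal structure.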